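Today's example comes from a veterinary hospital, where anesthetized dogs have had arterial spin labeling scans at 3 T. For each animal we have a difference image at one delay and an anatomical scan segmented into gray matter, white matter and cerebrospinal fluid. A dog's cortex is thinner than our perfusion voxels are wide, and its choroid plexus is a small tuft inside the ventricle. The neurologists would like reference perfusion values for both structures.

These images arise when magnetically tagged blood water travels into the head and leaves the vessels. Most enters tissue, but some reaches the cerebrospinal fluid, where a T1 of about 4.3 seconds preserves the tag.

Now, the customary correction lets only gray and white matter carry signal. Where does the fluid's share go? Mostly, it gets credited to gray matter. In people, expect about a tenth too much in cortex and nearly a third in plexus, at everyday timings.

So give the fluid a column from the outset. In every five-by-five patch, solve ΔM = pGM·mGM + pWM·mWM + pCSF·mCSF by least squares, with your segmented fractions, resampled to the perfusion grid, as the p's. Make sure the plexus counts as gray matter, then calculate perfusion from mGM.

Please don't call mCSF blood–CSF exchange. Arteries cross those same spaces, and that coefficient soaks up their signal too.

The accuracy benefit rests on simulations, and the sizes may differ in dogs. Refit with two columns and compare. Your three-column values should be lower chiefly beside sulci and ventricles.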